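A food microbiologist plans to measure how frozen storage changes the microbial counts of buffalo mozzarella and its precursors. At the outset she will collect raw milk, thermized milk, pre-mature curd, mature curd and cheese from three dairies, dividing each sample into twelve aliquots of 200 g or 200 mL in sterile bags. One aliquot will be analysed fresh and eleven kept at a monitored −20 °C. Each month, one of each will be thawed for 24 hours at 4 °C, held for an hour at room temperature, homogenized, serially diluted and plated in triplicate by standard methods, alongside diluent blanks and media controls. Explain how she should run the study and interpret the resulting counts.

Freezing kills or injures microbes through ice formation and concentrated solutes, with slower losses during storage. Plating counts the survivors able to grow, so the effect of freezing is the difference between a stored aliquot and the fresh aliquot of the same sample. Dairy hygiene may vary over the year, but later changes cannot reach material already bagged, and an unusually high or low starting load is shared by all twelve aliquots. A single collection therefore gives the right baseline.

She should proceed as planned, mixing or portioning each sample evenly, freezing the bags together and thawing each only once. For each product and microbial group, she should plot the change from fresh in log CFU per g or mL against month, averaging the triplicate plates and treating the three dairies as replicates. The first month's change includes the freeze and thaw itself, while the later slope reflects storage time. With satisfactory controls, falling counts indicate loss of culturable cells, probably greater for coliforms than for Gram-positive cocci.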